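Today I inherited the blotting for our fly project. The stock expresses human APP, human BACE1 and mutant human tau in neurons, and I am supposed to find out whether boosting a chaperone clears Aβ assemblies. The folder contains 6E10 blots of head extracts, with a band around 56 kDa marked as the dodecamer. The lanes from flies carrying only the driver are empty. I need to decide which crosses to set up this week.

I should add flies expressing the same tau without human APP, matched for driver, age and extraction. Driver-only flies lack tau too, so their empty lanes cannot assign this band to Aβ. Mutant human tau mice without human APP can show a 6E10 band around 55 kDa, perhaps because the antibody binds tau. That is unconfirmed, and flies may differ. I will blot for human tau to ensure my control contains at least as much as the experimental flies. If 6E10 detects the band there too, I cannot count it as Aβ without identifying it.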